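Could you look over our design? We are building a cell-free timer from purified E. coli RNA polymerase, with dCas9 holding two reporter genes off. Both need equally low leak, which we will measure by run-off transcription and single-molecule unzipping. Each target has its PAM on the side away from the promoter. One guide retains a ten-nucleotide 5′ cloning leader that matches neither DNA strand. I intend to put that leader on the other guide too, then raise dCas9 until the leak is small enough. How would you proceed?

Remove the leader, and leave it off the second guide. Your polymerase rezips the bubble from the PAM-distal side, pushing the guide off from its 5′ end. Unpaired RNA there makes the block leakier, most likely by helping the hybrid begin to separate. Sharing a leader does not guarantee equal leak, and filling every target beforehand will not stop dCas9 being evicted.

Next, tighten each block with a six- or seven-nucleotide 5′ inverted repeat, designed for that target's displaced DNA strand. Pairing with that strand bridges the bubble and can cut read-through about fourfold, although some leak will remain.

For each reporter, compare the trimmed, leader-bearing and bridging guides. The penalty for a tail rests on little evidence, and its dependence on length and structure is unknown, so your leader needs its own measurement. Keep reaction time and GreB the same throughout, because GreB itself increases passage. In the unzipping data, correct for missing proteins and spontaneous dissociation. Choose the pair whose leaks are low and closest together, and confirm that the run-off results agree.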